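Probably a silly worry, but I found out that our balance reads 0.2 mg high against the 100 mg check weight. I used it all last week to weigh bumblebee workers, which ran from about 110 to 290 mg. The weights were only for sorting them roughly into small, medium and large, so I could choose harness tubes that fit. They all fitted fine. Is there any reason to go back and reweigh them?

No, there's no reason to reweigh them. An error of 0.2 mg is less than 0.2% of your lightest bee, and a worker's mass can change by tens of milligrams with one good feed. A consistent offset also leaves their size order unchanged, and the tubes fitted, which was all you needed.

Just note the reading in the balance log. Before the next use, check that the balance is level and the pan is clean, then try the check weight again and recalibrate if it falls outside your lab's tolerance.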